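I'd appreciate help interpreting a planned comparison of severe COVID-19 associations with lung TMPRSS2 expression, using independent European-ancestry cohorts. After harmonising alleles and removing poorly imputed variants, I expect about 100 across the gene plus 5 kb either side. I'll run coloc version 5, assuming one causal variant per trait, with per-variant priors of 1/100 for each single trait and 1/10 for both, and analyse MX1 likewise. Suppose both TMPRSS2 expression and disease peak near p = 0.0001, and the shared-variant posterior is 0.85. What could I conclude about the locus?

A false claim of colocalisation could survive allele harmonisation, imputation filtering and ancestry matching, because none of these examines the priors. These apply per variant. Across 100 variants, the stated values give relative weights of about 1 each to no association, expression only, disease only and two distinct variants, but 10 to a shared variant. Sharing therefore starts at about 10/14, or 0.71. Reaching 0.85 raises the odds only about 2.3-fold, and MX1 offers no check because it inherits the same bias.

Strong signals could make this unimportant, but peaks near p = 0.0001 are modest. Conventional priors of 0.0001 for each trait and 0.00001 for both leave the odds of shared versus distinct variants unchanged. However, they cut the odds of sharing 100-fold against a single-trait association and 10,000-fold against no association. The posterior would probably fall well below one half, with its exact value depending on the full summary statistics.

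The locus would thus show suggestive associations, with the 0.85 largely reflecting the prior. It would establish neither a shared variant nor that TMPRSS2 expression affects severity. Both genes should be rerun with conventional priors, reporting all five posteriors and a prior sensitivity analysis, over a few hundred kilobases so that linked causal variants outside the gene are included.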